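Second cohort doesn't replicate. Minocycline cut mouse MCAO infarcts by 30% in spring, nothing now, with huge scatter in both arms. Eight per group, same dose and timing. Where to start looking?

My best bet is that the model has become more variable and that eight per group was too few to begin with. If the standard deviation is 30% of the mean, you have less than a 50% chance of detecting a true 30% reduction, and a significant first result probably overestimates it. Start by plotting every animal from both cohorts by surgery date and comparing the vehicle groups, then work through these.

1. Check occlusion quality. Tiny or purely striatal infarcts mixed with large ones suggest incomplete occlusion. Compare Doppler traces, surgeon, filament lot and reuse, and body weights. Use fresh filaments matched to weight, and require a sustained fall of at least 70% with reperfusion. See too whether the largest infarcts include hippocampus or thalamus. In many C57BL/6 mice the posterior cerebral artery depends on carotid flow, so closing the common carotid or using a long coating can roughly double some lesions. If you find that pattern, keep the common carotid open, temporarily tie the pterygopalatine artery to limit collateral flow, and use a coating of about 1.5 mm. The benefit varies between labs, so check posterior sections in your pilot.

2. Look at temperature and anaesthesia. Clustering by day points here, especially after a change of season. Hold mice near 37 °C during occlusion and early recovery, and keep anaesthetic duration consistent.

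3. Compare the animals and the losses. Sex, age and substrain all matter, and minocycline may protect male mice but not females. Count deaths and exclusions by arm, since losing a couple of large infarcts can create or erase an effect.

4. Recheck the measurements. Have one blinded person retrace both cohorts with the same oedema correction. This needs no new animals and quickly shows whether the scatter comes from the analysis.

5. Review the drug. Minocycline degrades in solution, so make it fresh, protect it from light, and check the lot, pH and salt correction. It comes last because it would not explain scatter in the vehicle arm.

Before repeating, run six to eight untreated mice and aim for a standard deviation no greater than about 30% of the mean. At that level, 80% power needs about 17 per group for a 30% reduction, or 36 for 20%, plus losses. Randomise within surgery days, blind the dosing and fix exclusions beforehand. If that study is negative, treat the spring result as probably chance or an overestimate, and report all the cohorts.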